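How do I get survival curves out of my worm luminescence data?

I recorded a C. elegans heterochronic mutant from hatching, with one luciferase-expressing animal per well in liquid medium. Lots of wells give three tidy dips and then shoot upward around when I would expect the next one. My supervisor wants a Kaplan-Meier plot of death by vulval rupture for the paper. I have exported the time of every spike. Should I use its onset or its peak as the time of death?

Best answer: People commonly score a spike as rupture, since bursting does raise the signal, but that can put living worms in your death column. Your spikes occur in place of a dip, which can mean the animal tried to molt and could not shed its pharyngeal cuticle. Neither onset nor peak would then give you a death time.

Repeat the recording, halt it after the spikes, and mount worms from identified wells, including mutants that traced normally. Don't use your stock plates, where the defect may never appear. Inspect both head and vulva by DIC. Cuticle tethered through the mouth plug, sometimes with the pharynx partly pulled out, indicates failed shedding. Tissue extruded through the vulva indicates rupture. Late-stage embryos inside argue against immediate death, although their retention could simply reflect starvation.

The shedding explanation comes from endpoint images of lin-28; lin-46 animals, and the reason for the extra light is unknown, so verify it in your strain. Then plot only confirmed ruptures as rupture events, and report defective molts separately with your culture conditions.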